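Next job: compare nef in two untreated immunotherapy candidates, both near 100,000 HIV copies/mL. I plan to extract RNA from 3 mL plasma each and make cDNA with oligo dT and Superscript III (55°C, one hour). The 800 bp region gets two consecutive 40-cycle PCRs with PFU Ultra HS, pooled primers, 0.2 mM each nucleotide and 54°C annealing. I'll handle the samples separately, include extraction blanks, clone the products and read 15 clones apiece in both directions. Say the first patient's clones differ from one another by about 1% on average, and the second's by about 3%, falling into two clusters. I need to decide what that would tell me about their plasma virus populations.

What we read in each clone is one viral RNA sequence plus whatever changed during copying. Across 800 bp, 1% means about eight differences between two clones, and 3% means about 24.

Suppose each patient's virus were completely uniform. What would the enzymes give us? Reverse transcription contributes roughly one error per 10,000 to 30,000 bases. Proofreading Pfu adds roughly one per million bases per doubling, and because reactions plateau, 80 cycles means far fewer than 80 doublings. Even allowing all 80, we get about 0.3 differences per pair, or under 0.04%. Most clones would be identical, with occasional unique substitutions. Errors would need to be about thirty times more frequent to explain even the first patient.

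Could we be hiding diversity by recloning a few templates? We start with about 300,000 RNA copies, so even 1% recovery as amplifiable cDNA leaves 3,000 templates for 15 clones. Resampling is unlikely to matter.

We could also get chimeras during so much amplification. These reshuffle existing differences, so we should be cautious about individual haplotypes, but they would tend to blur two clusters rather than create them.

So we can read the result as real viral diversity. The first patient has a relatively homogeneous plasma nef population, while the second has a roughly threefold more diverse one, with two cocirculating lineages. Fifteen clones will miss rare variants and give only rough lineage proportions, and the clusters alone don't establish dual infection, since divergence within one host can also produce them.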